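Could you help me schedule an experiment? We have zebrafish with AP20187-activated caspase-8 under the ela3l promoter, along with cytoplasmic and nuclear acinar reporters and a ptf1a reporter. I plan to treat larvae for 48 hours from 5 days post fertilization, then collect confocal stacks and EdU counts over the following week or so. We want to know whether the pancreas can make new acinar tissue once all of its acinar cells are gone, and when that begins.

Move the treatment to 7–9 days post fertilization (dpf). Treating at 5–7 dpf spares roughly a twentieth of the acinar tissue, and dividing acinar cells soon return, so you could not tell whether regrowth came from survivors or progenitors. The same exposure two days later leaves virtually none. The probable reason is that the younger tissue is still proliferating rapidly, and its immature cells switch on the transgene only after the drug is gone.

1. Raise the larvae to 7 dpf, and divide siblings into drug and vehicle groups, with enough of each for five sampling days.
2. Apply 5 µM AP20187 to the drug group at 7 dpf, and wash it out at 9 dpf. Handle the vehicle group identically.
3. Sample both groups 0, 2, 4, 6 and 8 days after washout, giving EdU for the 48 hours before each collection. Expect very few proliferating acinar cells in treated larvae until about day six.
4. At each point, divide acinar reporter volume in treated larvae by that in age-matched controls. This gives the fraction of normal tissue present while allowing for growth.
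5. Judge completeness two to four days after washout, because clearance continues after the drug is removed.
6. Count remaining cells with the nuclear reporter, since debris and clumped fluorescent protein can resemble survivors. If you also measure ela3l mRNA, expect some to persist even when imaging shows virtually complete loss.
7. Examine the pancreatic head with the ptf1a reporter. A handful of ptf1a-positive, ela3l-negative cells will remain. They are the likely source of recovery, but separating their contribution from that of rare acinar survivors takes lineage tracing, so add that if you want to name the source.

Set up your cross for dosing at 7 dpf, and book collections at 9, 11, 13, 15 and 17 dpf.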